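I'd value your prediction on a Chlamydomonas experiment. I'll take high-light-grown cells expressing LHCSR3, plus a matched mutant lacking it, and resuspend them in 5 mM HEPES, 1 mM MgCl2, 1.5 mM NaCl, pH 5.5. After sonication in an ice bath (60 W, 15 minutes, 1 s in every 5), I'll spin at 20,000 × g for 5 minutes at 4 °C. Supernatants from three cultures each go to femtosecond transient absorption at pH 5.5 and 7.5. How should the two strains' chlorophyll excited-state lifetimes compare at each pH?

Let's start with what reaches the cuvette. Sonication breaks the thylakoids into small fragments, and a five-minute spin removes cells and large debris while leaving many small fragments suspended. LHCSR3 is an integral membrane protein, so without detergent it should stay with its antenna. The fragments should equilibrate with the buffer, letting pH 5.5 protonate its lumen-facing residues and pH 7.5 reverse that.

Now we ask whether the mutant differs only in that switch. It may retain LHCSR1, and high-light growth may alter its xanthophyll content or photosystem ratio. Acid can also promote some antenna quenching without LHCSR3. These effects need not cancel exactly between strains, but to erase the contrast they would have to rival LHCSR3, normally the dominant source of rapid quenching in such cells. Splitting each supernatant between the two pH values also holds its composition fixed.

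Could preparation destroy the switch? Sonication averages at most 12 W, with four-second rests in an ice bath. The sample temperature is worth checking, but with good cooling we would expect broken membranes with largely functional pigment proteins.

Finally, a strong pump can put several excitations into one connected antenna, where they annihilate. That shortens lifetimes in both strains and does not simply subtract out. It could distort the size of the effect, so we should use a power at which the kinetics no longer change, but it is unlikely to reverse the ordering.

At pH 7.5 we should therefore see similar, relatively long lifetimes in both strains, roughly 1–2 ns for the slow PSII-associated decay if reaction centres are closed. At pH 5.5 the LHCSR3-containing fragments should decay clearly faster, with a mean lifetime shorter by perhaps a third to a half as a rough estimate. The mutant should change much less, making it the longer-lived sample at low pH.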